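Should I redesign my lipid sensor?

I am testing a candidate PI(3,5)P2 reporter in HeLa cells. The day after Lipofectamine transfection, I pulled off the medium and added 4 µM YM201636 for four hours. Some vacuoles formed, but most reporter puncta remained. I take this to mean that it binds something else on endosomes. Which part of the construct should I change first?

Hold off on cloning. YM201636 has been seen to precipitate with transfection reagents, and removing the medium once leaves residue. Your cells may have received well under 4 µM, although nobody can tell you how much less. Those vacuoles don't settle it, since HeLa cells show mild ones at just 100 nM.

Rerun it, rinsing every dish three or more times with warm complete medium before adding freshly diluted drug. Check for crystals, and confirm that mock-transfected cells swell as much as untransfected cells. If delivery looks sound and puncta persist, then investigate specificity.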